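A hasty reader of assays on kidney cells lacking the protein Rac1 would call their contraction regulator, RhoA, normal. It is actually overactive just before division, but an ordinary extract includes so many cells at other stages that the excess fades. Any measurement spanning several phases can conceal what happens in one.

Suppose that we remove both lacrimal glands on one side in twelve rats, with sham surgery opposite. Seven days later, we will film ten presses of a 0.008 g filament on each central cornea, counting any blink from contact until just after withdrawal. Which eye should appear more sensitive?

This count also spans phases, so one can obscure another. The tally corresponds to the extract, and the time under pressure to the stage before division. But whereas the other cells merely dilute a change, release blinks can overturn it. At one week, operated eyes can blink less during pressure yet often on release. The evidence is limited, but expect that the dry eye may look hypersensitive while its pressure response is reduced.

Nothing needs synchronizing here, since video separates the phases. Mark contact and lift-off, and score sensitivity as the percentage of presses with closure beginning between them. Record new closures after lift-off separately, piloting a half-second window, and report pressure, release-only and combined percentages.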